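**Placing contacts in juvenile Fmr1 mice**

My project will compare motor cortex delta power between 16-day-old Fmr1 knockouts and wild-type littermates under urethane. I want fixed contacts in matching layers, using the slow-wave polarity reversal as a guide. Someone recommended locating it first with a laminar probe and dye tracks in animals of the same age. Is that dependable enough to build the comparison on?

Most people would shrink the adult depth. In urethane-anaesthetised rat hindlimb cortex that backfires, because the juvenile reversal is 350–500 µm deeper, in layers IV–V rather than II–III. Whether your mice follow suit needs checking, since misplaced contacts would measure another layer's power.

Calibration should serve, provided the reversal is distinct. Record two or three pups per genotype, in case they differ, with a full-depth probe and distant reference. Measure the reversal from the pia and match it to shrinkage-corrected dye tracks. Set contacts from those results, using histology wherever the reversal is faint.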